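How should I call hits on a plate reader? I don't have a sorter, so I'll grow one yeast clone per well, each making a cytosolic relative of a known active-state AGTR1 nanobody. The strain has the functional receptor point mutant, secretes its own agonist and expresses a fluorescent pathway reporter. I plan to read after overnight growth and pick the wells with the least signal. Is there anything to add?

Change the picking rule, because your best wells may be the brightest. With this receptor mutant in agonist-secreting yeast, cytosolic active-state nanobodies give about two to ten times the stimulated output, sometimes more, and don't raise unstimulated output. Using a plate reader leaves that biology unchanged. One proposed explanation is that they help more receptor reach the surface, outweighing their competition with G protein. It isn't universal, as AD101, an active-state nanobody for the adenosine A2A receptor, wipes out that receptor's response.

Run a pilot plate with your known binder and an irrelevant nanobody in separate replicate wells. Include versions of the strain with no, intermediate and maximal agonist production. Subtract medium blanks and divide fluorescence by optical density. This establishes which way your reference goes, though not its mechanism.

If it goes down, pick low wells that retain receptor and reporter. If it is flat, check expression and agonist response, then pick both extremes. If it goes up, screen where it separates best from the control, accept twofold gains, and keep clones that repeat the increase while staying at baseline without agonist.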